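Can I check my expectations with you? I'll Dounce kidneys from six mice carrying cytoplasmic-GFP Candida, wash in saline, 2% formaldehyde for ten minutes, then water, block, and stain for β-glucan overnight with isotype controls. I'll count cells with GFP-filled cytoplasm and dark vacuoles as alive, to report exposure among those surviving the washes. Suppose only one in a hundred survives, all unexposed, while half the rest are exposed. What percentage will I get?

I'll follow one cell through. If it is ruptured in the kidney or by the Dounce, its soluble GFP should mostly leak away by the end of the saline wash, so I would rightly exclude it. Some recently killed cells may stay green, but that is probably the smaller problem.

If it arrives intact, it next spends ten minutes in 2% formaldehyde. That will kill most cells while crosslinking their GFP in place and largely preserving the dark vacuole. Through the water, block and overnight stain, this dead cell goes on looking alive. The appearance therefore tells me roughly which cells were intact at fixation, and little about which survived afterwards. Isotype controls cannot reveal this.

How many dead cells must pass to matter? Among 10,000 cells, I have 100 unexposed survivors and 9,900 dead, of which 4,950 are exposed. If just 1% of the dead pass, regardless of exposure, I count about 50 exposed among 199, or 25%. If 10% pass, I get 45%. Since fixation preserves the very features being scored, I expect far more than that to pass.

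So I expect you to get about 50% (49.5% if every cell passes), although the true figure among survivors is 0%. To measure survivors, I would omit the formaldehyde, stain cold, and check the GFP criterion against propidium iodide exclusion and outgrowth of imaged cells. If fixation is necessary, I would add a fixable viability dye beforehand and report exposure among cells intact at fixation.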